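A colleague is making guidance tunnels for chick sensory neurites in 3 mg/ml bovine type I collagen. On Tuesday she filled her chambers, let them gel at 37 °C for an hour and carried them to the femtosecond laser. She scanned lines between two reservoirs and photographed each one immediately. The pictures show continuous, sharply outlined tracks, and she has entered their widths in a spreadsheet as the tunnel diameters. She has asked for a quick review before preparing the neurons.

Repeat the writing in gels kept hydrated for about 24 hours after setting, and measure only when the gas has gone. The present photographs probably show bubbles. The laser makes a lumen by cavitation, in which expanding gas pushes collagen aside, and newly set collagen tends to close again when the bubble collapses. The network is probably still too weak to hold the shape, although that explanation is unproven. Since bubbles last from tens of seconds to two hours, a convincing early picture may belong to a tunnel that no longer exists.

The repeat should run as follows.

1. Anchor the collagen by treating the glass and PDMS with aminosilane and then glutaraldehyde.

2. Cast, set and store the gels wet until the next day. Support for this interval is only qualitative and applies to rat-tail collagen at 4 mg/ml, so her bovine material needs its own check. She should stagger the casting to have fresh, day-old and two-day-old gels available together.

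3. Calibrate in aged gel at each planned depth, since deeper channels come out narrower. Reasonable starting conditions are 800 nm, 1.2–1.4 W and a 40×, 0.8 NA water objective. Dose follows power divided by scan speed, so she can slow the scan until cavitation begins.

4. Write identical lines in gels of each age and allow the bubbles to clear.

5. Record diameters from confocal reflectance cross-sections, and test continuity with roughly 0.5 µm fluorescent beads before any cells can block the way. If tunnels are shut, she should look at gel age before suspecting clogs or applying more pressure.

6. Adopt the earliest age at which tunnels reliably remain open and carry beads, then tune the width for her neurites.

Tuesday's numbers should not be reported as tunnel diameters, and the neuron preparation should wait until a batch passes the bead test.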